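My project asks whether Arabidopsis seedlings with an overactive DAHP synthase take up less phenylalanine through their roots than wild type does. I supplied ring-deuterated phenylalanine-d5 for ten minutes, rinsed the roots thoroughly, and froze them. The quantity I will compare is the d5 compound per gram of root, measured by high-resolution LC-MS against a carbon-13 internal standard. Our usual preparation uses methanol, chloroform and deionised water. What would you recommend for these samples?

Most people would start with the usual water partition, and here that is the right choice.

It becomes misleading when you measure a plant's own phenylalanine in tissue rich in arogenate, as these mutants may be. Arogenate converts to phenylalanine without alkaline protection, and it also gives phenylalanine ions in the spectrometer. Such work needs a pH 10 partition and chromatographic separation of the pair.

Your readout, however, is the d5 compound that you supplied. The seedlings make arogenate from unlabelled precursors, so anything formed from it lacks the five deuteriums and falls outside your mass window.

Add the carbon-13 standard with the cold extraction solvent, partition with water, and dry and redissolve the upper layer as you normally would. Calibrate the ratio of d5 to internal standard, and include unfed roots of both genotypes as blanks. Divide each amount by root weight and compare the genotypes. Describe the result as free tracer accumulated in ten minutes, because some will already have been metabolised or moved to the shoot.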